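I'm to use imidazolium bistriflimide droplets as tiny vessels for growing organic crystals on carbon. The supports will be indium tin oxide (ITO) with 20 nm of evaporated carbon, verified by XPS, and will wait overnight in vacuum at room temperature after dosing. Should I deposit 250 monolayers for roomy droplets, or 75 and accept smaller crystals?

Evaporation overnight is the obvious fear, but this liquid is practically involatile at room temperature.

I'm less comfortable relying on a film whose only test comes before it gets wet. New liquids can undo attachments that seemed sound, as when lightly crosslinked enzymes survive washing on mineral particles and then leach into a releasing solution. If my carbon lets go, some vessels will have oxide floors, and I'll credit carbon with crystals grown on ITO.

I'll start with 75. These salts open such a coating by about 200 monolayers, and a short-chain triflate does it by 100, regardless of the initial XPS. I'll also dose spares at 50 and 100, give them the same overnight wait, and examine all three by SEM at 20,000–100,000× for ITO grains and shrunken carbon. I'll grow crystals only at a dose that leaves the coating intact.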